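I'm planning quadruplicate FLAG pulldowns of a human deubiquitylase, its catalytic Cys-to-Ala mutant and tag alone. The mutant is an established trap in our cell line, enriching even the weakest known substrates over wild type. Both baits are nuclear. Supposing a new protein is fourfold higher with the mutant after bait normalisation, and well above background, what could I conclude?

You are judging candidates by one expected signature, which misleads when a class of true cases lacks it. Single-cell geneticists lose real deletions that way, by requiring perfect agreement among reads that are sometimes misaligned. The equivalent here would be a mutant that loses substrates, as UCHL3 C95A loses Ku80, probably through plugging by free ubiquitin. Then wild-type-only binders must be kept.

That requires a failed trap, however, and yours enriches even its weakest known substrates in these very cells. The ordinary reading holds: your protein is a good candidate for a trapped substrate. Rank it by mutant over wild type, confirm binding by endogenous immunoprecipitation, and test deubiquitylation with recombinant enzyme as you normally would.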